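## Joint fitting can obscure the network driver

In evoked rat EEG sampled at 1000–2000 Hz, a General Linear Kalman Filter fitted jointly to all trials, with typical adaptation constants of 0.02, fails to distinguish the known driver from the runner-up. Model fit can look excellent when connectivity is poor, so you could miss the main source without warning. Fitting trials separately identifies the driver and its targets at 500–2000 Hz.

Higher sampling rates require more lags, and in simulations extra lags rapidly increase false connections in joint fits. This overfitting is the likely explanation for the EEG failure, but that link isn't established. Alternatively, nearly redundant lags and trials may destabilize the joint update.

## Fit each trial, then average

This works under either explanation.

1. Keep the full sampling rate, and set the model order to span the longest expected delay. For 4 ms at 2000 Hz, use eight lags.
2. Set both adaptation constants to 0.02 at 2000 Hz. At 500 Hz, use 0.05 or more, because smaller values mistime peaks.
3. Run the filter separately on each trial, compute squared partial directed coherence, and average across trials.
4. Compare peak latency with known physiology, because single-trial fits adapt more slowly and time peaks less accurately.

## If you need joint fitting

Downsample to 500 Hz with antialiasing, keep the same lag span (two lags for 4 ms), and use constants of 0.02–0.05. This recovers the driver, its targets and a plausible latency. Neither downsampling to 1000 Hz nor cutting lags at 2000 Hz is enough.

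To keep the full rate, or assess another system, run both strategies at your intended rate on recordings with a known driver. Bootstrap its outflow lead over the runner-up across subjects, passing a 95% interval above zero. If joint fitting passes with plausible latency, keep it, although false connections may remain. Otherwise, use single-trial fitting if it passes. If both fail, revisit preprocessing, order and constants. This shows whether the driver is obscured, but not why.

To rescue a full-rate joint fit, first try constants near 0.001 and recheck. This fix isn't established, and slower adaptation can miss brief connections.

## Choosing a strategy

This advice covers whisker-evoked rat EEG at 40–90 Hz. It isn't established for human recordings, larger networks, slower interactions or other connectivity measures. Recursive least squares identifies the driver poorly with either strategy, as does the single-trial dual extended Kalman filter.

For comparable recordings, fit jointly at about 500 Hz when timing is crucial and known delays span two or three samples at that rate. Otherwise, keep the full rate and fit each trial separately.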